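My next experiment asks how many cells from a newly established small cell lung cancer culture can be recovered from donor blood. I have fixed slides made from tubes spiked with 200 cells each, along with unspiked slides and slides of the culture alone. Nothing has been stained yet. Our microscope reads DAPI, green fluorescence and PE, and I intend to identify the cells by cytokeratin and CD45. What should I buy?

Most people would first pool directly labelled pan-cytokeratin antibodies. If your culture makes little cytokeratin, that may reveal only one cell in ten, because covering many isoforms does not guarantee a visible signal.

Buy unlabelled mouse IgG1 clones AE1, AE3 and CK3-6H5, and follow them with Alexa Fluor 488 anti-mouse IgG1. Several secondaries bind each primary, brightening faint cells. Choose IgG2a CD45-PE, such as 5B1, so that the secondary leaves leukocytes alone. Set thresholds with your culture, unspiked slides and a no-primary control, then measure recovery, expecting some loss.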